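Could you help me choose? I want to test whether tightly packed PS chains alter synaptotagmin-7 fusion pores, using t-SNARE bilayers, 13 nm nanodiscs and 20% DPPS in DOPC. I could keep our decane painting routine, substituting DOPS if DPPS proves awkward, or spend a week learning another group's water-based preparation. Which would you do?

Your first route makes the test ingredient depend on a particular solvent. Whatever won't dissolve tends to be left behind, and a more soluble relative may be soluble precisely because it lacks the property of interest.

DPPS is too insoluble in decane, so painting gives failed or DPPS-poor membranes. DOPS paints well, but its unsaturated chains remove the tight packing. Either way, you could miss a real effect.

Learn the aqueous route. Suspend the lipids in pure water at 30 mM total, and mix 5 µL with 1 µL of t-SNARE liposomes. Vacuum-dry that over the aperture for an hour. Fill the cup with buffer, press its top to unplug the hole, fill the outer chamber, and reseal using a brush wetted with plain decane. Make your DOPS controls this way too, so that only composition differs.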